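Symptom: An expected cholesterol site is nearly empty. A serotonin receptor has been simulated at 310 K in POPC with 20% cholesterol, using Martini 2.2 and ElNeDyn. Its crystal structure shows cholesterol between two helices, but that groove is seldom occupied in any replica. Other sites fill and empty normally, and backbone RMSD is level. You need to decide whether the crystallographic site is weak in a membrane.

Possible cause: A bulky side chain has rotated away from the helix bundle and obstructed the site. The elastic network links backbone beads only, so RMSD can look normal. Extra replicas may just repeat the rotation.

Diagnosis: Complete these checks before interpreting the low occupancy.

1. Identify the large residues in and around this groove and the other candidate sites, starting with tyrosine, tryptophan and phenylalanine.

2. In a bead representation of the crystal structure, measure from the end of each side chain to a core backbone bead. This is x₀.

3. Plot the same distance, x, through your trajectories. Look for sustained departures that expose the residue to lipid.

4. Calculate occupancy for inward and outward frames separately, noting how many of each you have.

5. Consult other experimental structures and an atomistic simulation. Treat the rotation as spurious if they consistently keep the residue packed inward.

Remedy: Rerun if a spurious rotation changes occupancy, or if inward frames are too rare for a comparison.

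6. Apply V = ½k(x − x₀)² to the offending residue alone. An internal distance leaves the receptor free to move in the bilayer. Estimate k as RT/σ², where σ is the standard deviation of x in the atomistic run. For σ = 0.05 nm, use about 1000 kJ/mol/nm².

7. Return to the crystal orientation, equilibrate, and carry the restraint through the whole production run. Releasing it would let the residue escape again.

8. Check x against the reference and adjust k on that basis only. Record restrained and unrestrained occupancies, and confirm that sites elsewhere are scarcely affected.

If no spurious rotation is found: Add no restraint. The site may truly bind weakly. This fault is documented for only one residue position in monoamine transporters, so let the distance plots decide whether your receptor has it.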